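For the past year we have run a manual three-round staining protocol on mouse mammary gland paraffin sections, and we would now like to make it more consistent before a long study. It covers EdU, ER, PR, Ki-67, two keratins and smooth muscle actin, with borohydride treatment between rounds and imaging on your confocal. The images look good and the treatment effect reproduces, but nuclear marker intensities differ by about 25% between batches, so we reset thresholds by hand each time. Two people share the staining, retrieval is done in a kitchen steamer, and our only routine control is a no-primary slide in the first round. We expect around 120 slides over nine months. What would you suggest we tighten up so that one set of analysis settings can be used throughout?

I would add a reference tissue to every batch and standardize retrieval first. Your protocol is basically sound, and 25% variation is unsurprising for manual staining. Some will remain, so aim for fixed thresholds applied after normalization.

Make a reference block containing EdU-labeled mammary gland with low and high receptor expression, plus uterus, and include two sections per run. For each marker, subtract background and scale the batch to the median intensity of positive cells in the reference gland. Avoid normalizing each study slide to itself, which could erase your treatment effect.

Retrieval is the likeliest source of drift, since ER, PR and Ki-67 are all sensitive to it. A laboratory pressure cooker is more reproducible, though you would need to recheck dilutions. The steamer is fine if you preheat fresh, pH-checked buffer, keep the slide load constant, start timing when the buffer returns to 95 °C and always cool for 20 minutes.

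Keep fixation constant, for example 24 hours in formalin, and stain within two weeks of cutting, because stored sections lose antigenicity. Reserve single antibody lots, keep ER and PR in round one if possible, and make borohydride immediately before use. Have both people stain adjacent sections once from the same written protocol to reveal differences in handling.

On the confocal, use saved settings with room below saturation, allow a consistent warm-up and image a fluorescent standard each session to separate instrument drift from staining. Add a post-bleach scan at the next round's settings and, if you use secondaries, a no-primary control for the later rounds, since your present control cannot detect carryover. Click EdU last or leave its channel unused afterward, because the signal can survive borohydride, at least with AZDye 488, and pass for a later nuclear marker.

Test this over three pilot batches against blinded manual counts, then lock the settings and a rule for repeating runs, such as reference intensity shifting by more than 20%. Ten batches of 12 would work well, with treatments balanced across batches and operators.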